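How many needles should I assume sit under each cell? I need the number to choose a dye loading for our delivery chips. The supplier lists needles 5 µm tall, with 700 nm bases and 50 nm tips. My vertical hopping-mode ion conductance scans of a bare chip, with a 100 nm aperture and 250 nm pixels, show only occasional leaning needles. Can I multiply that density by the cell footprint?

Your image records where current dropped to the setpoint. Leaning needles block current well, but upright ones like yours, with walls about 4° from vertical and tiny tips, can let the pipette reach the floor. You may be counting only the damaged ones.

Recount before multiplying. Angle the pipette and its hops about 33° above the chip, retract more than height/sin 33° (about 9.2 µm), and rotate the chip to uncover shadowed needles. The effect is only sparsely documented, so confirm your density by electron microscopy.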